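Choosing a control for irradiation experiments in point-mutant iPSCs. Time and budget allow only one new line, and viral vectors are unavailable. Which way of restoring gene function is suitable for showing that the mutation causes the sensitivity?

Correct the mutation at its endogenous locus to make an isogenic line. This preserves normal dosage, splicing and regulation, which matters because overexpressing DNA damage response proteins can itself change radiosensitivity. It also works whether the mutation is recessive or dominant.

I would electroporate high-fidelity Cas9 ribonucleoprotein with a single-stranded donor of about 100 to 120 nucleotides, cutting within 10 bases of the mutation. Add a silent blocking change if correction does not prevent recutting. Use ROCK inhibitor, check editing in the pool, and then pick 50 to 100 clones. Allow two to three months. For a recessive mutation, correcting one allele is usually enough.

Base editing is better if the substitution is suitable and there are no troublesome bystander bases, especially if your mutant tolerates breaks poorly or has defective homologous recombination. Prime editing covers other substitutions but takes more optimization. If the locus resists editing and the mutation is a simple loss of function, fall back on CAG-driven wild-type cDNA at AAVS1, accepting that expression will not be physiological. Random integration and transient transfection are too variable for your only control.

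Confirm the sequence, karyotype, pluripotency and restored protein function, and exclude a large deletion masquerading as homozygous correction. Check both lines for TP53 mutations and 20q11.21 gain, since either can improve survival and mimic rescue. Freeze spare corrected clones and an unedited sibling from the same experiment, as they cost little and let you check clonal effects.

Compare colony survival at matched passage and density, starting with 0, 0.25, 0.5, 1 and 2 Gy because iPSCs are very radiosensitive. Run three independent experiments and normalize each line to its own unirradiated plating efficiency. Restored survival after correction is strong evidence that the mutation causes the sensitivity.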